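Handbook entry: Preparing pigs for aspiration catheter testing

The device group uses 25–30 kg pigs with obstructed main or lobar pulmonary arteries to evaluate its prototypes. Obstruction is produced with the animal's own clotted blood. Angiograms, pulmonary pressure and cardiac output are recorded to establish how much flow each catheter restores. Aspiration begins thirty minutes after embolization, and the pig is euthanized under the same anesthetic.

Autologous clot is a poor choice when an obstruction must last for weeks, because the pig dissolves it and pressure falls back. Such work calls for repeated embolization with 15 cm silk strands, which stay in the large arteries. Here the obstruction is needed for only thirty minutes before treatment, far too short a time for substantial natural lysis. Clot is also what the catheter is built to remove, so use the standard preparation.

1. Anesthetize and ventilate the pig under the approved protocol. Keep inspired oxygen constant and carbon dioxide normal, since both affect pulmonary vascular tone.
2. Draw blood before giving any heparin, which would prevent it from setting.
3. Let the blood clot in sterile, wide-bore tubing until firm. Use the same diameter, temperature and waiting time for every animal, because clot consistency affects aspiration.
4. Record baseline pulmonary and systemic pressures, cardiac output and an angiogram, so that each pig provides its own reference.
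5. Deliver clots individually through a large venous cannula. Push gently, because fragments travel beyond the target vessels.
6. Check the circulation after each clot, and stop once the intended artery is blocked. Stop sooner if systemic pressure or output approaches the protocol's limits, since an abrupt load can cause right ventricular failure.
7. Repeat the measurements just before aspiration. This keeps any early settling of pressure from being credited to the device.
8. Aspirate, noting the number of passes and the blood lost, and measure again. Blood loss can itself lower pressure, so judge reopening from the angiogram as well.
9. Euthanize the pig without recovery and open the pulmonary arteries, because imaging can miss residual clot and wall injury.

Report the findings as removal of fresh emboli. Old, organized thrombus adheres to the wall and behaves differently.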